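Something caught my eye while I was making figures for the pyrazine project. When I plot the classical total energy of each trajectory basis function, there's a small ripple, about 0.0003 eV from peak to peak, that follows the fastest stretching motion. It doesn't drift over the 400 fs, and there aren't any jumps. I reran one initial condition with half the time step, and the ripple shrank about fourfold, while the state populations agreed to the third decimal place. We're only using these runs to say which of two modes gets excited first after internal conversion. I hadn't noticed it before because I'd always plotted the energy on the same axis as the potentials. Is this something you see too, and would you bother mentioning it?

That ripple is normal, and your runs are fine. It is the expected behavior of velocity Verlet, which conserves a slightly modified energy, so the true total oscillates in step with the fastest motion, usually the CH stretches in pyrazine. The amplitude scales as the square of the time step, so the fourfold drop on halving it is just what you should get. Drift or jumps would deserve attention, and you have neither.

At 0.0003 eV, the ripple is also about 250 times smaller than a quantum of even the low-frequency ring modes, and your populations agree to three decimals. Keep the original time step, with no further reruns. Any uncertainty in which mode gets excited first will come mainly from the sampling of initial conditions and the electronic structure.

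I would give it one sentence in the methods or supporting information, such as: "The classical energy of each trajectory basis function was conserved to about 0.0003 eV peak to peak over 400 fs without drift, and halving the time step for one initial condition left the populations unchanged to three decimal places."

It doesn't need its own figure. If you include one anyway, plot the change from the initial energy in meV, so readers can see at once how small it is.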